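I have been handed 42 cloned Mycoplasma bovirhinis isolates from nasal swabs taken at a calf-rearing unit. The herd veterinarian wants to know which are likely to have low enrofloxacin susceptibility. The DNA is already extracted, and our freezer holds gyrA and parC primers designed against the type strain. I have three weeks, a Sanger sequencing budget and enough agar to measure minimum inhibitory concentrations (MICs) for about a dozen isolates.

Would a wild-type parC read let me clear an isolate? It would not, because this species often also carries parC′, a divergent homolog that our primers would miss. Roughly half of the Ser80 mutants could have their change only there.

I therefore need a third reaction. I will find parC′ in field genomes by running tblastn with ParC under genetic code 4, setting aside GyrA hits. Each homolog gets its own 450–550 bp product spanning codons 67–87 (Escherichia coli numbering), with primer 3′ ends on flanking differences. Once sequencing from a double carrier confirms specificity, I will run gyrA, parC and parC′ on everything and repeat any isolate that yields neither homolog.

Substitutions at GyrA Ser83 and at Ser80 of either homolog will mean predicted low susceptibility. A higher-susceptibility call needs every homolog present to be wild type, and other patterns need MICs.

Since the parC′ link is only an association from Japan, my remaining agar should go to isolates with Ser80 changed only in ParC′ and some that I predict are susceptible.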